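You might look at a liver fluke growing again after a week of concentrated hydroxyurea and declare it recovered. You might then decide that any gene still quiet has nothing to do with its stem cells. But dividing cells remain scarce, perhaps because the drug killed them. A severe treatment can disable something essential while the whole looks well.

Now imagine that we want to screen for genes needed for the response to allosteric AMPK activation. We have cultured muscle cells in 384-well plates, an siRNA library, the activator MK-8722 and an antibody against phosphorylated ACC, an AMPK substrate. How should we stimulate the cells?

Screeners love a big signal, so we too could treat harshly enough to cause hidden damage. For the fluke, read the muscle cell, and for its stem cells, read mitochondria. After an hour at 10 µM, the cells are still there, but their respiration and ATP production are down.

What the fluke can't tell you is the direction of the error. AMPK happens to sense energy shortage, through AMP, so this injury activates it further. Our hits could include genes for coping with mitochondrial stress, all filed under allostery.

So we choose the dose before opening the library. Cover 0.1 to 10 µM, using the screen's medium and timing, and add phenformin wells as deliberately stressed controls. Blot for phospho-ACC, phospho-raptor and phosphorylation of AMPK itself at Thr172. When Thr172 keeps rising while ACC has levelled off, suspect the indirect route. Screen at the lowest concentration with strong substrate signals and Thr172 close to resting, which should be around 1 µM or below.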